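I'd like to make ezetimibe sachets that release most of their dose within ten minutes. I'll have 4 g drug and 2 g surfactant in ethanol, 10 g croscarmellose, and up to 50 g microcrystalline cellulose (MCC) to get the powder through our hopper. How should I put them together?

You have two solids with separate jobs, and only one needs to meet the liquid. That choice matters because materials dried together can behave differently from the same materials mixed dry: evaporation leaves a structure behind.

Croscarmellose is your carrier, while MCC just serves the hopper. Wetting both could halve early ezetimibe release, even with excellent solubility and little crystalline drug, and extra surfactant may not rescue it.

So knead the solution into the croscarmellose alone, dry it for a day at 40 °C, and sieve to 0.3–0.85 mm. Then blend in about 40 g MCC, aiming for a Carr's index of roughly 20% or less. Treat this as a starting point, because drying with MCC speeds release in some hands and slows it in others. Check your ten-minute result against a dry blend and against the same composition dried with MCC, taken from the same sieve fraction.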